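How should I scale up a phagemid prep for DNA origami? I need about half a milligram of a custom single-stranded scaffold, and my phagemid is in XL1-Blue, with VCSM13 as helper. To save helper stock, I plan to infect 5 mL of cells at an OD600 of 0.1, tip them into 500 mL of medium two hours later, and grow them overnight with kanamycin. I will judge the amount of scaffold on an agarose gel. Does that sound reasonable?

Grow the whole 500 mL to an OD600 of about 0.6 before you add helper, and do not dilute it afterwards.

In DH12S with M13KO7, diluting an infected culture and regrowing it overnight can leave no detectable ssDNA, whether you dilute after two hours or the next day. Infecting at 0.05–0.1 is costly too, giving several-fold less than infecting near 0.6, where the yield levels off. Your plan does both, and a turbid flask in the morning would not tell you that it had worked.

Your strain and helper might be more forgiving, and labs do not all see the same effects, so spend one night on a small test.

1. Grow two 20 mL cultures to an OD600 of 0.1 and two to 0.6, with the antibiotic for your phagemid.
2. Add three plaque-forming units (PFU) of helper per cell. That is about 5 × 10⁹ PFU for each thin culture and 3 × 10¹⁰ for each dense one.
3. After two hours, dilute a portion of each dense culture a hundredfold into fresh medium, to mimic your transfer.
4. Add kanamycin to all the cultures as usual, and shake them overnight.
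5. Spin out the cells, and precipitate the particles from equal volumes of supernatant with PEG and salt.
6. Digest the pellets with proteinase K, run equal fractions on an agarose gel, and compare the scaffold bands.

For 500 mL at 0.6, you will need about 7.5 × 10¹¹ PFU. Three to five per cell is a sensible dose. In DH12S, going higher adds nothing, and even ten per cell fails to rescue a diluted culture.

If all the lanes look alike, keep your economical protocol. Otherwise, make enough helper for the full flask and scale up whichever condition gives the strongest band.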